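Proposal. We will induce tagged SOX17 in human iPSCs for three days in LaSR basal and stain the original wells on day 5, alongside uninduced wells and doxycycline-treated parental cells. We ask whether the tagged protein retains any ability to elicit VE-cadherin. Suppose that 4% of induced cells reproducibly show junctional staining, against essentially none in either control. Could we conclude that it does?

Review. Spontaneous differentiation would be the standard objection, but blank controls would dispose of it.

A small score from a single culture routine does give me pause, since the routine can restrain an able factor and get it dismissed. SOX17 can climb from under 5% to over 40% with day 2 replating, and ETV2 conversion can triple with a different base medium.

To mislead, however, that restraint needs a conclusion that rests on the score being low, such as a rejection or a ranking. Yours rests on the signal exceeding the controls. These conditions may well hold the percentage down, but a higher one would give the same answer. Run the experiment as proposed, and if it comes out that way, report that the tagged protein can elicit VE-cadherin.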